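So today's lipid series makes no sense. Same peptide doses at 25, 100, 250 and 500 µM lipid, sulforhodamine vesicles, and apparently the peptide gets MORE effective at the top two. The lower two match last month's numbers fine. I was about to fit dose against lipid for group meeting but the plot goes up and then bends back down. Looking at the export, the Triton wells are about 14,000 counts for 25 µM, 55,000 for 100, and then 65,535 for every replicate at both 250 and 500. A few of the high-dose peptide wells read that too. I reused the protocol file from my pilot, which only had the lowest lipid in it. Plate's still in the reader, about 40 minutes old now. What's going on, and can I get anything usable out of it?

Your detector is saturated: 65,535 is the largest number a 16-bit reader can report, and the pilot's gain is too high for this much dye. Your top two Triton controls should be around 140,000 and 275,000. Dividing by the clipped value inflates percentage release, so the peptide looks more potent. The plate is probably still useful, so reread it now.

- Save the original export, then lower the gain until the 500 µM Triton wells read about 45,000 to 50,000. That means roughly sixfold less signal, but gain is usually nonlinear, so use automatic adjustment on those wells if you can.
- Read the whole plate, including blanks and vesicle-only controls, and note the time. Read it again ten minutes later to see whether release is still rising.
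- Recalculate release using each lipid concentration's own baseline and Triton wells from the same read.
- Plot the blank-subtracted Triton signal against lipid. If it still bends, you also have inner filtering or residual self-quenching. Dilute the affected wells and their controls equally, about tenfold in assay buffer, and read promptly.

If release has plateaued and the lower two series still match last month's, go ahead and fit. If it's still rising, fit all four from the new read and label it as a later time point, without mixing the two reads.

You may also recover the original time point, because the Triton signal should be stable. Use the 25 and 100 µM Triton wells to get the ratio between the two gains, then scale the new 250 and 500 µM Triton values up by it. Provided the linearity check passes, these let you normalise every original well that wasn't clipped. The clipped peptide wells are lost for that time, and at 500 µM they include anything above roughly a quarter release.

For group meeting, check that the corrected curves actually cross 50%. If they don't, show those EC50s as lower bounds and repeat with higher doses.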